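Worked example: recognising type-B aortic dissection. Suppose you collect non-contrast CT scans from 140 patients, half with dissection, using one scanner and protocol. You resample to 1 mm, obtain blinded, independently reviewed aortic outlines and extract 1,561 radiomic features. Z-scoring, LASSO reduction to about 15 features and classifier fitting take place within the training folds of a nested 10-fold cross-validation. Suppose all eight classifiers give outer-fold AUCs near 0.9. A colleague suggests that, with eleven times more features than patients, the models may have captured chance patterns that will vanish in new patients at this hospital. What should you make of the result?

With 1,561 features, some will separate these patients by chance, and LASSO may select them. That would inflate the AUC if the test patients had helped to choose the features or tune the models. Here, scaling, selection and fitting all stay within the training folds, so chance patterns give no advantage in the outer folds. Models built on noise would score about 0.5, give or take roughly 0.1. The eight classifiers share the same data, so their agreement adds little, but 0.9 is far beyond that range. The features carry real diagnostic information, and you should expect an AUC of roughly 0.85 to 0.95 in similar patients scanned this way at this hospital.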